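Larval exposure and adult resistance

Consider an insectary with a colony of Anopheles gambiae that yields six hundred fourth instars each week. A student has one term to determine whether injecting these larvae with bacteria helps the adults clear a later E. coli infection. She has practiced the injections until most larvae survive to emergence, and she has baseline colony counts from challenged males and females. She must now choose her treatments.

The decisive choice is to inject living bacteria. Killing them is attractive because no infection can then pass into the adult, but a lasting stimulus appears to be what produces protection. Heat-killed E. coli can be expected to perform like sterile injury, whereas live cells or undegradable beads should reduce adult loads by roughly two-thirds.

Begin with a tetracycline-sensitive laboratory strain grown overnight at 37°C in LB. Bring it to an OD600 of about 5 in LB and load it fresh. Deliver 69 nL, containing about 34,000 colony-forming units, into the mesothorax of each early fourth instar. Turbidity is an unreliable guide, so plate each inoculum and adjust, using matching volume units:

Dose = colonies × dilution factor × injected volume ÷ plated volume.

Prepare four comparison groups. Leave one untouched, and inject the others with sterile LB, culture held at 95°C for 10 minutes, or 1 µm carboxylate-modified microspheres at 0.2% solids in PBS.

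When adults are five days old, inject a similar dose of tetracycline-resistant E. coli. Homogenize each mosquito 24 hours later and spread it on tetracycline agar, where the larval strain cannot grow. Use unchallenged adults to count hemocytes and to measure carryover on antibiotic-free agar.

Perform three or more independent trials, each with at least ten adults per treatment and sex. Analyze treatment, sex and their interaction, because males carry more bacteria and fewer hemocytes. Should both live cells and beads fail, verify delivery before accepting a negative result.

Where bacteria remain or hemocytes are already elevated, the correct term is transstadial immune activation. Priming requires an intervening resting state.

Support for persistence is limited, making the bead and killed groups an essential local check. Dead bacteria may work by feeding, within one stage or in other insects. Improved clearance need not improve survival, and susceptibility to rodent malaria can rise.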